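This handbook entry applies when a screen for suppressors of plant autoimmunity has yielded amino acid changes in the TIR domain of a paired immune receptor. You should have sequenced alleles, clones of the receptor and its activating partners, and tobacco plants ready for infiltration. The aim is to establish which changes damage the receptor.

1. Clone each change into the full-length receptor and a TIR fragment known to be autoactive, because overexpressed pairs can conceal defects.
2. Infiltrate the fragment alone, so that it must signal without help. Use wild-type fragment and GFP patches to control for leaf variation.
3. Infiltrate the full-length version with its activating partners to test the intact complex.
4. Immunoblot both before collapse, since scarce protein also reduces death.
5. Score around day three. With normal accumulation, repeatable loss of death in either assay means impairment, because passing one test does not cancel failing the other.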